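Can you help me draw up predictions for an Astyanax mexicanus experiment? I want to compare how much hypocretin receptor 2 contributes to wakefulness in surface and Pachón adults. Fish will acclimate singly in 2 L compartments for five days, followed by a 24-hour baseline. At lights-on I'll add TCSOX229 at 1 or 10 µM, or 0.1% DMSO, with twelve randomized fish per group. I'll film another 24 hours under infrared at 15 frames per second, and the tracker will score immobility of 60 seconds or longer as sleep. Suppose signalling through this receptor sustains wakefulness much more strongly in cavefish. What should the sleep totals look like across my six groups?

TCSOX229 is a hypocretin receptor 2 antagonist, so it should increase sleep to the extent that this receptor maintains wakefulness. Pachón adults normally sleep much less than surface fish. If stronger signalling sustains that wakefulness, blocking it should narrow the gap.

One concern is that the tracker cannot distinguish sleep from drug-induced lethargy. Slower swimming alone would not count, however, because the fish must stop for a full minute. To mimic the predicted pattern, nonspecific sedation would also have to produce long pauses mainly in cavefish, whereas general malaise would be expected to affect both populations. This is an unlikely main explanation at these concentrations, and the recordings offer a check: swimming speed while awake should remain near normal. Prompt arousal to a tap, tested after filming, would add support.

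Another concern is that surface fish might respond less simply because they already sleep more. That would require them to be near a ceiling, but they normally spend much of the day awake, leaving ample room for an increase. Comparing minutes gained over each fish's baseline, relative to vehicle, also avoids the inflated percentages produced by low cavefish baselines.

The expected result is therefore high, fairly flat totals in the three surface groups and rising totals in the three Pachón groups. Surface fish in DMSO should remain near baseline, at roughly several hours a day, with little change at 1 µM and at most a modest increase at 10 µM. Pachón fish in DMSO should sleep least, roughly an hour or two or less. They should show a smaller increase at 1 µM and a clear increase at 10 µM, moving towards surface values without necessarily reaching them. The size of the low-dose effect depends on uptake from the water. The result that supports the hypothesis is a population-by-treatment interaction, with more minutes of sleep gained in Pachón fish.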